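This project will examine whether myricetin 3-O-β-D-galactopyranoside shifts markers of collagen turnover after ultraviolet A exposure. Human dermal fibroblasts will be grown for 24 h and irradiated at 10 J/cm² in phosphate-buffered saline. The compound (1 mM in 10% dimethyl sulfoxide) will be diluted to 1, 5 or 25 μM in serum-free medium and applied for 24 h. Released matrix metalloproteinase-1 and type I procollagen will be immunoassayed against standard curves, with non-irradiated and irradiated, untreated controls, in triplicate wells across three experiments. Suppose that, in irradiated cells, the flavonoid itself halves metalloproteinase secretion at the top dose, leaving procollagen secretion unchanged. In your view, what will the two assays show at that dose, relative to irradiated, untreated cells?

Reaching 25 μM from a 1 mM stock requires a 40-fold dilution, so the top dose contains 0.25% dimethyl sulfoxide. The untreated controls lack this solvent, raising the possibility that solvent toxicity could pass for protection. To halve metalloproteinase release that way, however, it would need to remove or disable about half the cells. Dermal fibroblasts generally tolerate 0.25% for 24 hours, with substantial toxicity usually requiring concentrations several times higher. Cell loss would also pull procollagen down. The solvent can scavenge radicals, but it arrives after irradiation, so any such contribution should be modest. A matched vehicle control would confirm the attribution without being likely to change the result.

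A second possibility is that the flavonoid interferes with the immunoassays, since polyphenols can bind proteins and disturb peroxidase detection. In a usual washed sandwich assay, however, the compound is removed before colour development, and 25 μM of a small glycoside, often further diluted in protein-containing buffer, is unlikely to block antibody capture appreciably. Its ultraviolet absorbance is also irrelevant to the delivered dose because it is absent during exposure.

At 25 μM, the assays should therefore show matrix metalloproteinase-1 at roughly half the concentration found for irradiated, untreated cells, with type I procollagen approximately unchanged. Any fall in procollagen caused by irradiation will persist.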